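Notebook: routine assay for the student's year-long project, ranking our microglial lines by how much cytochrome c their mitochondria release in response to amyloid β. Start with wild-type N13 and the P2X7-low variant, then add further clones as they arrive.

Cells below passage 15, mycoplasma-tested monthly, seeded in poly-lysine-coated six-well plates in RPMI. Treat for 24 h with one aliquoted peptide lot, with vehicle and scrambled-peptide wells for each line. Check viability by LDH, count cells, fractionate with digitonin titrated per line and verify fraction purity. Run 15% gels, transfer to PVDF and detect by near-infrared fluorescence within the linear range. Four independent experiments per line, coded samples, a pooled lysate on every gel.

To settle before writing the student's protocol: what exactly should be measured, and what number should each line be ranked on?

The obvious readout is the cytosolic cytochrome c band, so I need to ask whether released protein will still be in the cytosol after 24 hours. It leaves the mitochondria, but it is small and soluble, and it can escape once the plasma membrane becomes leaky. Amyloid β can injure microglia through P2X7, so that escape may differ between these very lines. If the medium is discarded, a strongly responding line could show a weak cytosolic band and rank below one that simply retains what it releases. LDH would flag the damage, but it cannot supply the missing amount, because the two proteins need not leave together.

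Could digitonin itself release cytochrome c? Titration per line, purity checks and vehicle wells make that unlikely to drive the ranking. Losses during transfer should affect fractions similarly, while linear detection and the pooled lysate cover comparisons between gels. Detached cells matter more, since they may be the strongest responders and would vanish with the first wash.

The denominator also needs thought. Clones may contain different amounts of mitochondria, so signal per cell would mix abundance with release. Fold change over vehicle would depend on a faint, unstable baseline. A fraction of the total avoids both problems, although degradation could still hide some protein, which would appear as a lower total per cell after treatment.

I would therefore measure cytochrome c in the medium, cytosol and mitochondria-containing pellet from each well, spinning down floating cells and returning them to the fractionation. After correcting for the proportion of each fraction loaded, I would rank lines on medium plus cytosol as a percentage of all three, minus the matched vehicle value, with scrambled peptide confirming specificity. My one precaution is to verify recovery of cytochrome c spiked into the medium, since it will need concentrating and any serum could interfere. I am fairly confident that omitting the medium risks misranking the lines, though I cannot predict by how much.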